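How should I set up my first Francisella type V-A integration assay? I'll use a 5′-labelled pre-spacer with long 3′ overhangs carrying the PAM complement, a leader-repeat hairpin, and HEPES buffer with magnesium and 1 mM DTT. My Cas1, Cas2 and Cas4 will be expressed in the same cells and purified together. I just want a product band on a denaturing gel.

Many people would worry about Cas4 lacking a reductant, but you already have DTT.

Your reaction does put a trimming enzyme alongside the enzyme that acts after it, and such pairings can stall if one suppresses the other. In this system, Cas1 shuts off Cas4 when the two are purified separately and mixed, possibly through binding or DNA shielding. Long overhangs then give no detectable integration unless Cas4 gets them first.

That failure, however, belongs to mixtures of separate preparations. Yours is the co-expressed, co-purified complex, which does integrate untrimmed pre-spacers. Use it in the ordinary way: incubate the whole complex with about 10 nM pre-spacer for 30 minutes at 18 °C, then add 150 nM hairpin and allow 30 minutes at 30 °C. Stop with EDTA and proteinase K, then run your gel.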